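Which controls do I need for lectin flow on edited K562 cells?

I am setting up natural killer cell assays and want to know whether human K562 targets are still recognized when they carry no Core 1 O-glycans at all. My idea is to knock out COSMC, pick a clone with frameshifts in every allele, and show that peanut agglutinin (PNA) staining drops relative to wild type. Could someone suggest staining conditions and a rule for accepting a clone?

Your acceptance rule should ask how close the clone gets to true background. A drop from wild type, even a steep one, leaves room for enough Core 1 to muddy your conclusion.

COSMC is often described as indispensable to the Core 1 synthase, C1GALT1. Nevertheless, human HEK293 and SH-SY5Y cells show weak PNA binding without it. In HEK293, that binding requires COSMC2, a close relative once classed as a pseudogene, which may work as a poor substitute chaperone. This doesn't establish what K562 does, so test your clone as follows.

1. Take wild-type and edited cells and expose both to neuraminidase, 100 mU/ml, for 60 minutes at 37 °C. This uncovers Core 1 that was capped with sialic acid.
2. Wash, label with 0.2 μg/ml biotinylated PNA, and follow with fluorescent streptavidin. Prepare matching samples with the PNA left out.
3. Collect live singlets with identical cytometer settings. Continue only if wild type is strongly stained.
4. Look for occasional cells with wild-type intensity in the clone. They suggest an unedited subpopulation, so reclone before interpreting anything else.
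5. Overlay the clone on its no-lectin sample. If they coincide, use it. Write that Core 1 is "undetectable by PNA," since lectin binding neither quantifies the glycan nor proves there is none.
6. If the whole peak is shifted slightly upward, obtain or make a verified C1GALT1 knockout in K562 and stain it in the same run. This is the comparison that matters most, because it shows how much PNA your cell line binds with no synthase present.

If the two knockouts look alike, the shift is background and you can keep your COSMC clone. If the COSMC clone is brighter, it has residual Core 1, although this comparison cannot say whether COSMC2 is responsible. In that event, use the C1GALT1 knockout as your target cell.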